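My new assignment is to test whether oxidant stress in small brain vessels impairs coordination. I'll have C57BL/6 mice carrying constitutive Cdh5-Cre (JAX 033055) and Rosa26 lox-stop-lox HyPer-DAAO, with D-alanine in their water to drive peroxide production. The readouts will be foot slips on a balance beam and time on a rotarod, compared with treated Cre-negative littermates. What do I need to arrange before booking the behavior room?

I should order Tie2-Cre (JAX 008863) and breed it to our HyPer-DAAO allele for a parallel cohort. Our Cdh5-Cre puts the enzyme in nearly all lumbar dorsal root ganglion (DRG) and nodose neurons along with the endothelium. Activating it causes sensory ganglion degeneration and ataxia. A mouse that cannot sense its hind limbs will slip off a beam, and I could easily blame its brain vessels.

Tie2-Cre gives arterial expression with none detectable in DRG neurons, and activating the enzyme in that cross doesn't cause ataxia. I therefore expect the cohorts to differ. I'll need to confirm enzyme activity in vessels of both, including the brain vessels I care about, and match their D-alanine schedules.

If we add a heart or gut endpoint, I'll also stain the nodose ganglion, since I can't assume Tie2-Cre spares it.

A deficit limited to Cdh5-Cre would point to neurons without excluding some vascular contribution. I'll book the room for when both cohorts are ready and make a vascular argument only for deficits they share.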